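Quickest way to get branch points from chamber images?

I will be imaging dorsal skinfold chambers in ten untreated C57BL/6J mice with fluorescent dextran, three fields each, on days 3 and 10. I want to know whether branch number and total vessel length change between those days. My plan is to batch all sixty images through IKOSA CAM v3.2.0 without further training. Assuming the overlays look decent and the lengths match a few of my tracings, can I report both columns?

You can report length once it agrees with your tracings, but your best bet for branches is to count by hand. That tool was trained on chick membrane and fundus photographs. On images like yours, expect up to about ten times the manual branch count, even with similar length and an overlay that looks only slightly overmarked.

The likely explanation is that it traces very thick vessels as meshes and sometimes marks one junction several times. It also traces artifacts. Some of the gap could come from counting rules, since it may include capillaries you omit and it identifies junctions differently.

Here is what I would do.

1. Open the overlays and zoom in on the widest vessels first. Look for a network drawn inside a single lumen.
2. Decide which vessels count, especially capillaries, before you begin tracing.
3. Give all sixty images to one person. Even raters trained together differ systematically, so splitting the days between two people could create an apparent change.
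4. Trace the vessels, skeletonize the tracing, and count its junctions. At roughly twelve minutes per image, you need about twelve hours. This is workable, although not proven more accurate.
5. Compare automated length with those tracings on both days.

If you hope to automate branches later, compare identical regions from both days, including your most densely branched images. Keep the branch and length comparisons separate, and tally junctions inside lumens, duplicates, artifacts and misses. The automated counts need to stay close to yours throughout. Where false junctions dominate, retraining on chamber images is the first thing to try, followed by the same check on fresh images.

Don't divide by ten or subtract an offset. The ratio varies with the tracer, and the gap widens as counts rise. For this experiment, set aside the twelve hours and report one person's branch counts.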